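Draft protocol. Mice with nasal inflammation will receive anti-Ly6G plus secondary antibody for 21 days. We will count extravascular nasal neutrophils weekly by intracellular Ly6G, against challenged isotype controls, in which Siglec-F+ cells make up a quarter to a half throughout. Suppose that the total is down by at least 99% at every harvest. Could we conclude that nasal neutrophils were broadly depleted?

Comments. A merged readout can mislead when one component responds and another persists. A plant's disease score, for instance, understates resistance when yellowing clears but curling stays. In the nose, Siglec-F− neutrophils can similarly persist while Siglec-F+ cells fall. Results across labs are mixed, so partial depletion should be checked subset by subset at every timepoint.

That problem requires a sizeable surviving population, and your supposed result leaves none. Each subset starts at a quarter or more of the total. Even if all the survivors belonged to one, it would have fallen by at least 96%. The conclusion would stand.

1. Count total neutrophils as drafted.
2. Report depletion against same-day controls, with confidence intervals.
3. Conclude that both subsets were depleted at the times sampled.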